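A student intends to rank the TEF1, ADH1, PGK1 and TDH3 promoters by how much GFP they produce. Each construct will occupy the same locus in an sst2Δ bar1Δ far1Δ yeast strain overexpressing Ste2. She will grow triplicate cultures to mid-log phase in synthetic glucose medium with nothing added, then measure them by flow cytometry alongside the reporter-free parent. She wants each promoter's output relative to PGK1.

Question 1. What is the standard analysis, and when does it go wrong?

The standard analysis compares background-subtracted fluorescence per cell. It misleads when this sensitized strain is compared with and without alpha-factor, because treatment raises GFP up to about fourfold even from constitutive promoters. Such experiments call for a constitutive control and, if that rises, an attempt at correction, beginning with division by side scatter.

Question 2. Does that difficulty affect her ranking?

It does not. Her medium has nothing added, so no culture receives pheromone or another agonist. All four constructs share one background and one growth condition, and there is no stimulated sample to acquire extra reporter. The genotype alone gives her no reason to adjust the data.

Question 3. What should she calculate?

She should gate single cells consistently, find each culture's median fluorescence, and compute relative output = (construct − parent)/(PGK1 construct − parent). She should then average the replicates, show their spread, and rank the four promoters on those values as they stand.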